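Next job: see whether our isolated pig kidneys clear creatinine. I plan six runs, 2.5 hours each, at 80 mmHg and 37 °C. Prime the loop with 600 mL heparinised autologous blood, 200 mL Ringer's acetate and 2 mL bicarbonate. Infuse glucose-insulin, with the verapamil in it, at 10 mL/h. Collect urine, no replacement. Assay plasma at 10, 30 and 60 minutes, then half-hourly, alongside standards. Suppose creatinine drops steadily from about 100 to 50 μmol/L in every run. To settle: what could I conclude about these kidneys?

My assay reads concentration, so I need to ask what could halve it if the kidneys excreted nothing. Dilution comes to mind first. The Ringer's is mixed in before the 10-minute sample, and the infusion adds only 25 mL to roughly 700 mL of circulating water, which would lower creatinine by about 4%. Halving it would take another 700 mL or so. Equilibration with the kidney's own water might contribute a modest early dip, but hardly a steady halving.

Could filtration alone do it? Removing unmodified filtrate takes water and creatinine together, shrinking the reservoir while leaving the concentration unchanged. Since I am not replacing urine, a fall requires urine richer in creatinine than plasma, which means tubular water reabsorption or some secretion. A nonfunctioning kidney would leave the curve nearly flat.

I could therefore conclude that these kidneys clear creatinine and retain some tubular function. Halving over 140 minutes suggests a net clearance of very roughly 3–4 mL/min, far below that in a living pig, so I would not claim normal function. That figure understates true clearance by about the urine flow. For the actual value, I would multiply urine creatinine by urine flow and divide by plasma creatinine.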